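A cell biologist would expect a stress pathway that is permanently switched on to show the markers seen after a sudden insult. Yet in cells mildly stressed by a missing gene, those markers can look normal while a sensitive reporter still detects activity. Feedback possibly damps them.

A toxicologist might likewise expect lung cells given chromate for weeks to hold more chromium than after one day. They can hold much less, despite fresh doses, and nobody knows why. In both cases, brief exposure is a poor guide to long exposure.

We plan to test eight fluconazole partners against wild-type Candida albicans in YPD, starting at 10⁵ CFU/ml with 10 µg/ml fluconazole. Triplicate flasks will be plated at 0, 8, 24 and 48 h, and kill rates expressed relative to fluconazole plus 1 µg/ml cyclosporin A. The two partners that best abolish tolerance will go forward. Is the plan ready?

The score comes from the start of an exposure, but the goal concerns its later course, when an effect may have dwindled. Kill rate is our equivalent of the first-day chromium value, and it will flatter any partner whose survivors recover. Unlike the stress markers, however, colony counts need no more sensitive substitute. They need to be taken later.

With fluconazole, cyclosporin A and brefeldin A kill about equally at 24 h. By 72 h, for unknown reasons, cyclosporin cultures are proliferating while brefeldin cultures remain at or below detection. The plan therefore needs a 72 h sample. Plate washed cells on drug-free agar, including 100 µl undiluted and a wide dilution series. Keep cyclosporin A as an early benchmark only, and rank by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h).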